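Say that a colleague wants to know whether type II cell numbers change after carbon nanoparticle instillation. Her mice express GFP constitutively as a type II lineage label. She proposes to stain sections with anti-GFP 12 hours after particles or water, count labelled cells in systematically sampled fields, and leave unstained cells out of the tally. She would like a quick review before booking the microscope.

Her plan is sound. Leaving out unstained cells becomes a mistake when GFP is meant to report activation: an NF-κB reporter lung can stain blank after carbon nanoparticles, although that exposure induces epithelial chemokines in wild-type mice. Her GFP is a constitutive lineage label, which marks type II cells whether or not they respond, and her question is simply how many there are. She should book the microscope, count the labelled cells as proposed, and compare the two groups with each mouse as one replicate.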